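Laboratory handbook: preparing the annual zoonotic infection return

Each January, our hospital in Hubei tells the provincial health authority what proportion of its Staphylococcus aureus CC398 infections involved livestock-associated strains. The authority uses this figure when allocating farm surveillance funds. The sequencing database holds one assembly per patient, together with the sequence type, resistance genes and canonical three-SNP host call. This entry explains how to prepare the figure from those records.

Simply counting livestock SNP calls can understate the proportion. It misses China's own animal-adapted clade, which includes pig MRSA and reads as human.

1. Combine our assemblies with international references and Chinese animal, farm worker and patient genomes. Regional animal genomes matter most, because they make the clade recognisable. Include methicillin-susceptible isolates, which form most of it.
2. Build a core-genome tree with recombination masked, so that imported DNA does not distort ancestry.
3. Locate the classic livestock clade with the SNPs, since that is all they identify.
4. Identify the regional clade by supported clustering with animal isolates and an absent or incomplete set of scn, chp and sak. Seek corroboration from tet(L), erm(B) and aac(6')-aph(2''), because tet(M) is the classic lineage's marker. No single gene is decisive.
5. Add the classic and regional cases, then divide by all CC398 cases. List unresolved placements separately so that readers can see the uncertainty.
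6. Label the figure "livestock-associated ancestry", because clade membership does not prove that a patient encountered animals.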